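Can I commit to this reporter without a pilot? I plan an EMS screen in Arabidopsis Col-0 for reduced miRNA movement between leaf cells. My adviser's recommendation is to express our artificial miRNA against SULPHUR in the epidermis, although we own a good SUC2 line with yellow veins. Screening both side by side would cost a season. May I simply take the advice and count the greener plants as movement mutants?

You can take the promoter advice without a comparison screen. In Col-0 leaves, *pmr5* and *pmr6* lose half or more of their dye movement, yet their SUC2 halos merely shrink and remain easy to see. With the epidermal ATML1 promoter, the parent bleaches across the blade and those mutants partly regreen, *pmr6* less strongly. That justifies the choice, although a larger yield of mutants is unproven.

Greener plants do need verifying, because faulty miRNA production or action also restores colour. Start from a single-locus ATML1 line with about as much artificial miRNA as your SUC2 stock. Score M2 plants by chlorotic area divided by rosette area, relative to the parent. For each candidate, measure the mesophyll/epidermis ratio of the miRNA. A value below the parent's supports a transport defect, even when overall abundance is down. Confirm normal AGO1 loading too, to separate movement from silencing within the cell.

Build the ATML1 line now, and spend the saved season on your candidates.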